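When tumour cultures containing their own cancer-associated fibroblasts (CAFs) are densely spotted inside small Matrigel gels, raising the collagen I content makes the gel contract and break down, typically after about five days. Collagen is tempting because pure Matrigel with ordinary serum medium gives small, non-invasive tumoroids. However, contraction can ruin a week-long assay, and shrinkage could be mistaken for a treatment response.

One possible cause is that collagen activates CAFs to pull harder. Alternatively, mixed gels, especially those with less Matrigel, may simply be easier to pull together. Either way, omit collagen and obtain invasive growth through the medium.

1. Set 30 µL of pure 4 mg/mL Matrigel per well of a 96-well imaging plate for two hours.
2. Spot 5,000 cells at one point on the surface. To study invasion within the gel, instead add 10 µL more Matrigel and inject the cells in 5 µL into its centre before it sets.
3. Feed with complete Endothelial Cell Growth Medium 2 mixed 1:1 with CAF-conditioned DMEM/F12 containing 10% serum.

This gives large, invasive tumoroids in an intact gel, but no added collagen fibres to invade. Endothelial medium alone also produces invasion in Matrigel, but on plastic it yields spheroids without CAFs, so use the mixture when expanding cells too.

If you need collagen, first spot your cells in your intended mixture and in pure Matrigel, with cell-free gels alongside. Use your assay medium and photograph whole gels daily for the full assay. If only seeded collagen gels shrink or tear, drop collagen or finish before contraction begins. If cell-free gels fail, correct the preparation. If seeded Matrigel also contracts, shorten the assay. If collagen gels stay intact while tumour cells and CAFs grow, keep them, rechecking each isolate. This detects contraction without identifying its cause.

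The collapse is established in head and neck cultures, with no safe collagen dose defined. The replacement works for seven days with surface spotting. For longer assays or other tumour types, confirm stability and invasion. Even without added collagen, cultures on plastic eventually contract in the mixed medium.

Keep collagen when contraction is your readout, or when you can measure invasion through its fibres before contraction starts. Practical experience also supports recovering fresh biopsy cells for two weeks on large Matrigel, collagen and hyaluronic acid gels. Otherwise, for week-long assays of densely spotted tumour cells and CAFs, use pure Matrigel with the 1:1 medium.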